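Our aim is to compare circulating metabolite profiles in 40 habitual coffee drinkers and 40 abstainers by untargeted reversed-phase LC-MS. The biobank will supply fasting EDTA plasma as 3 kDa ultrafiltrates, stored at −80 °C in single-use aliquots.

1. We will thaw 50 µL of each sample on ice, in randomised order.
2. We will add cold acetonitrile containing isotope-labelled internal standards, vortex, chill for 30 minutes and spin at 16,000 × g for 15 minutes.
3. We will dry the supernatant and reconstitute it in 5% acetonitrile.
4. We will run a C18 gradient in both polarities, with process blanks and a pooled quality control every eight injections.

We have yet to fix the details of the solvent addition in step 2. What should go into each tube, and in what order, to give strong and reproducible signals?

The samples arrive as 3 kDa ultrafiltrates, which changes what step 2 has to do. For whole plasma I would add three or four volumes of cold acetonitrile, because 50 µL contains about 3.5 mg of protein. Here the membrane should already have removed well over 99 percent of it, leaving micrograms at most, largely as small peptides. I would expect almost nothing to precipitate. Lipoproteins and most protein-bound lipids have gone too, and no solvent will bring those back, so this will be a comparison of the free metabolite fraction.

I wonder whether the acetonitrile might still earn its place by removing salt. Each aliquot holds roughly 0.4 mg of sodium chloride, plus some EDTA, but much of the salt would stay dissolved in 80% acetonitrile and return on reconstitution. Whatever did come out could take polar metabolites with it, in amounts that vary between tubes. In a small injection on C18, most salt should leave near the void, mainly affecting compounds that are barely retained anyway. Stopping enzymes is not a strong reason either, since they are far too large to pass the filter.

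Drying could strengthen the signal if I reconstituted in a smaller volume, but going from 50 to 25 µL gains only twofold and concentrates the salt equally. It also risks losing volatile compounds and redissolving others unevenly. Caffeine and paraxanthine are substantially unbound and should be around the micromolar range in drinkers, even after an overnight fast, so I expect them to be easy to detect without it.

That leaves delivering the internal standards and matching the starting mobile phase. Adding acetonitrile in bulk and injecting directly would dilute the sample and spoil the early peaks, whereas a small, mostly aqueous addition does both jobs with only a 1.2-fold dilution.

I am fairly confident that the simpler preparation will be at least as reproducible. I would put 50 µL of ultrafiltrate in each tube first, then add 10 µL of internal standards in cold 30% acetonitrile, giving 5% overall. I would vortex, spin and transfer to the vial, dropping the 30 minute chill and all of step 3. My one precaution would be to divert the initial salt front to waste.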